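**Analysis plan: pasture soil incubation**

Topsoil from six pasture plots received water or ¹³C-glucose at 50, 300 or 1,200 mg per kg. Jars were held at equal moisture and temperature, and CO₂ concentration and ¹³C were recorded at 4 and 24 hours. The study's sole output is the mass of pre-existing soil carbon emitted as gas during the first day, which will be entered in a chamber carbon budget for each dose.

We will use two-source CO₂ partitioning. Headspace readings will be converted to cumulative CO₂-C per kg of dry soil, with amounts and isotope values corrected for the starting air. Taking A as atom% ¹³C of the glucose or respired gas, we will calculate:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Each plot's water control will be subtracted from its amended values to give carbon priming. We will tabulate native emissions and priming by dose, with confidence intervals that treat plots as the replicates.

A parallel ¹⁵N pool dilution assay would be needed if these emissions were standing in for organic matter decomposition. Microbes can respire added sugar while degrading native material for nitrogen, so emissions may drop even when breakdown does not. Our budget, however, requires only the carbon that leaves as gas, which partitioning measures directly. No nitrogen result could alter that quantity, and the existing measurements are sufficient.

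Negative priming will be reported as reduced native CO₂ loss over one day, without extrapolation to long-term storage.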